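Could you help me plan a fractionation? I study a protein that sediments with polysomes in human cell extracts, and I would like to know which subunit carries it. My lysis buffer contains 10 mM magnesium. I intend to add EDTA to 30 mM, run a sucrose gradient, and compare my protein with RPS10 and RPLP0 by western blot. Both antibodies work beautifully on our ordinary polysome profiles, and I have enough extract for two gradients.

Use rRNA to identify your subunits. Removing magnesium loosens rRNA folding, and your EDTA dose appears to release RPS10 almost entirely. Expect it at the top of the gradient, well away from 18S. RPLP0 will probably divide between the large subunit and a pool with no 28S. RPL5 is no safe alternative, since it can leave with the 5S RNP.

1. Divide one extract into untreated and EDTA-treated halves and spin them together. RPS10 remains a good marker in the untreated half.
2. Record absorbance and save everything, starting with the loading zone. Otherwise, released proteins will seem to have disappeared.
3. Prepare RNA and protein from each fraction. Map 18S and 28S independently in the two gradients, because treated subunits are less compact and travel more slowly.
4. Confirm that treatment has collapsed the polysomes and 80S peak while leaving the rRNA intact.
5. Probe the entire gradient, with an input lane, for your protein and the markers. Given intact rRNA, full-length bands near the top suggest release rather than breakdown.
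6. If you want another small-subunit marker, require it to track 18S in your treated sample before relying on it.
7. Estimate release for each protein. Divide every band's signal by the proportion of that fraction loaded. Sum the corrected values for light fractions lacking the relevant rRNA, then divide by the corrected total across all fractions.
8. Compare your protein with the RNA profiles. Following one rRNA supports association with that subunit. Moving to the top leaves the question open, since even a real ribosomal protein can do that.

The evidence on RPS10 is narrow and qualitative. It does not tell us whether the released protein has partners or which of its neighbors stay bound. Repeat the comparison with rRNA whenever you change organism, buffer or EDTA dose.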